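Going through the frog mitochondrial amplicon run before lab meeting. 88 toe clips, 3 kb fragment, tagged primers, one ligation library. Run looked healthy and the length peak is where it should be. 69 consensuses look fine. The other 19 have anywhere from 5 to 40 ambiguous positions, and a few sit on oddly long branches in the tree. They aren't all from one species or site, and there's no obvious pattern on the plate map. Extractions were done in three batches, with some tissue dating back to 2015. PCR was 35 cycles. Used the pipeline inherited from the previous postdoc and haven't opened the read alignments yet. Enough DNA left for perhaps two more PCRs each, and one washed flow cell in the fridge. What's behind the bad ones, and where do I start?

My best bet is that the 19 have too few good reads or a mixture of templates. I'll hold off on PCR, plot ambiguities against read count, then open five bad alignments and two good ones in IGV.

1. If depth is below roughly 30 reads and disagreements are scattered, it's probably weak amplification. I'll check tissue age and extraction batch, since 3 kb is demanding for old DNA. These need more sequencing, ideally to 100 reads or more.

2. If depth is good and variants travel together on the same reads, it's a mixture. A second haplotype matching another frog in the run suggests misassignment or contamination. I'll check the inherited tag tolerance, since loose matching of noisy reads can mix even well-separated tags. I'll demultiplex strictly with both tags (starting at two edits for 15-base tags on R9), filter by length and cluster the reads, then check the blanks if it persists.

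3. If the second haplotype is unique to that species or has frameshifts or stops, I'll suspect a nuclear copy and keep the intact mitochondrial cluster.

4. If the reads look clean, I'll check the pipeline's reference, ambiguity threshold and polishing model.

Only unresolved samples get a new PCR, with about 30 cycles, fresh tag pairs and a blank, or shorter overlapping amplicons if degraded. Fresh tags also expose carryover on the washed flow cell, which needs a pore check first. For lab meeting, I'll show the tree of 69 and mark the rest as pending.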